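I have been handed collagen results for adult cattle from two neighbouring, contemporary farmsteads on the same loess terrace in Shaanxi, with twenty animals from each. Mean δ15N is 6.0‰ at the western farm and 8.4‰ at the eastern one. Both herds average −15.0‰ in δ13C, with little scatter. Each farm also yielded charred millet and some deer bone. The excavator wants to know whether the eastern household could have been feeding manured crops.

Before I discuss manure, is there a natural plant difference to take out? Wild C4 herbs can carry more nitrogen-15 than the C3 herbs beside them, by around 2‰ in dry northern Chinese grassland and about 1–5‰ according to species. Reports elsewhere disagree, so anyone relying on that figure should check local unmanured plants. It matters when one herd eats more C4 than the other, because both isotope values can then climb without any management. I would subtract the plant offset multiplied by the difference in C4 fraction.

These herds have the same δ13C, however. They ate about the same proportion of C4, so the multiplier is zero whatever the offset is. I can compare their nitrogen values directly.

First, I will screen the collagen, keeping samples with atomic C:N between 2.9 and 3.6, and confirm that both sets were calibrated to the same standards. All the animals are adults, so suckling is no concern.

Second, I will plot the individuals to see whether the 2.4‰ gap describes the herds or comes from a few unusual animals.

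Third, I will put a Welch confidence interval around the gap. Its standard error is √(s1²/n1 + s2²/n2), where s is each herd's standard deviation and n is its sample size.

Fourth, I will submit the deer bone for an unmanaged baseline, along with millet from each farm. If the eastern fields received more manure, their grain should be enriched as well.

Finally, I will write it up. If the interval lies clearly above zero, I will report the full difference as consistent with manured fodder, with more confidence if the grain agrees. The shared date and terrace make climate an unlikely cause, though dung-enriched paddocks and physiological differences still deserve their usual mention.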